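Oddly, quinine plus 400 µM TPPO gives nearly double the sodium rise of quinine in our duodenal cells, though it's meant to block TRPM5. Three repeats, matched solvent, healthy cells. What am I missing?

My first suspect is TPPO itself. Its IC50 at TRPM5 is roughly 10 to 30 µM, and at several hundred micromolar it can raise the sodium signal on its own, possibly through other channels. Added to an agonist response, that can hide any block, so your result doesn't exclude TRPM5. Quinine also inhibits TRPM5, though, so your original response may not involve that channel.

1. TPPO's own effect may vary with cell type, so run 0, 10, 30, 100 and 400 µM with and without quinine. Compare the combination minus TPPO alone with quinine minus vehicle. Subtraction may not uncover the block, so look for a dose that leaves the baseline unchanged.
2. The signal may be partly optical, especially if you use SBFI. Quinine fluoresces strongly under 340 nm excitation, and TPPO could alter its accumulation or precipitate and scatter light. Read each drug and the mixture on dye-free cells, inspect both raw wavelengths and look for crystals. Switch to ING-2 if quinine interferes.
3. Less likely, real TRPM5 block could reduce depolarisation and increase sodium entry elsewhere. That should track TPPO's usual potency.

You can fit these checks on one plate. Include wells with NMDG replacing sodium, since a rise that persists there isn't sodium influx.

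To test TRPM5 itself, confirm expression and make knockdown your main test, verified by qPCR. Give knockdown and non-targeting control cells both vehicle and agonist, and try another bitter agonist, such as denatonium. A reproducibly smaller response supports TRPM5 involvement even if TPPO fails to inhibit.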